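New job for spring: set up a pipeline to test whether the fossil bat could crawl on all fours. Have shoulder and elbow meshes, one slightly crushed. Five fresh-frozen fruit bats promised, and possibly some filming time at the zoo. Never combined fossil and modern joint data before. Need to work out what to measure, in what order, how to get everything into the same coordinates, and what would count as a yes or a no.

I'll treat this as an exclusion test: can the fossil's shoulder and elbow reach the poses that crawling requires? I'll build it on the modern bats first, so I know it works before trusting it on the fossil.

First I need to settle permissions, bat handling precautions and zoo dates. Three or more calibrated, synchronised cameras at about 200 frames per second and ten or so crawling strides per animal would do, though skin landmarks will give poor scapular motion and long-axis rotation. Fruit bats crawl awkwardly, so I'll add published vampire bat kinematics, which are also my fallback if filming falls through.

I'll pilot on one cadaver, then do the other four. Each gets at least three non-collinear markers in the scapula, humerus and radius, a CT scan, and biplanar X-ray recording while I move the joints through combined rotations, intact first and then with only capsule and ligaments. Without X-rays, I can film marker clusters on bone pins. I'll thaw each once, keep it moist and measure joint spacing before dissecting.

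For shared coordinates, I'll fit the same shapes to homologous joint surfaces, mirror everything to one side, scale by humeral length, and use one zero pose and rotation order. Cosine-corrected Euler space will keep the ranges comparable. The crushed bone gets two or three plausible restorations, with the original retained.

Next I'll sample poses at 5 degree steps, allowing small translations and three cartilage thicknesses, and reject collisions and disarticulations. The modern bone-only ranges must contain the cadaver and live poses, and will show how much bones overestimate mobility. Even ligament-only cadaver ranges may miss poses used in life, since individuals differ and gentle handling can stop short of the limits. I'll check mine against the live strides, and test the fossil on the poses that crawling bats actually use.

I'll fix the criteria beforehand. Yes means a continuous stride, with the wrist planted and chest clear, fits across reconstructions with room for soft tissue. No means none fits even the most generous version. Exceeding the cadaver range by about as much as my five specimens differ won't count as a no. Anything between yes and no is unresolved. Even a yes only shows that the forelimb permitted crawling, since I haven't tested strength or the hindlimbs.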